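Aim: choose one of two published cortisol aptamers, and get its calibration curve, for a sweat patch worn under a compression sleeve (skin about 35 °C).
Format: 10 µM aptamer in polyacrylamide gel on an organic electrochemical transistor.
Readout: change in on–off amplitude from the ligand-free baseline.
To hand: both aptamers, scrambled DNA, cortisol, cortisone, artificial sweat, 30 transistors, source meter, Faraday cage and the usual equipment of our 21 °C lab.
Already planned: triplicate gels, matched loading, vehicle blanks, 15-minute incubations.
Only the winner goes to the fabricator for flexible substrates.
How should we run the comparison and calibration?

Triplicate gels and matched loading cover much of the fabrication variation, and normalising to each device's ligand-free baseline helps further. Vehicle blanks will reveal solvent effects and drift, scrambled DNA will expose responses unrelated to specific binding, and cortisone tests a closely related interferent. Thirty transistors are enough for these comparisons with cumulative additions. Artificial sweat is available, so there is no reason to rank the candidates in a binding buffer whose salts and pH differ from those on skin.

Temperature is the condition that the plan leaves unmatched. Aptamers are usually selected and characterised near room temperature, where their short stems and binding pockets are stable enough to work. The patch will sit at about 35 °C under a sleeve, fourteen degrees above the bench. That can weaken binding and shift the balance between folded and unfolded molecules, which is what generates the signal. Two different sequences need not shift equally, so the better one at 21 °C could be the worse one on the body. Gel diffusion and transistor behaviour also change with warmth. Baseline subtraction cannot correct an altered affinity, and recalibrating later would not rescue a wrong choice once only one aptamer has gone to the fabricator.

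A reversal is only a risk, but avoiding it takes little more than an incubator or a heated block. A parallel room-temperature series would consume devices without informing the choice. Warming does increase evaporation, which could concentrate salts over successive 15-minute incubations and imitate a dose response.

Run the whole comparison and calibration in artificial sweat at 35 °C, measured at the gel, with devices and solutions equilibrated before the baseline is taken. Keep the wells covered, inside the Faraday cage. Record the planned blanks, scrambled DNA and cortisone under the same conditions, and step cortisol from roughly 1 nM to 1 µM to bracket sweat levels. Send the aptamer that best resolves physiological concentrations against blank variation and the cortisone response, and use its 35 °C curve as the calibration.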